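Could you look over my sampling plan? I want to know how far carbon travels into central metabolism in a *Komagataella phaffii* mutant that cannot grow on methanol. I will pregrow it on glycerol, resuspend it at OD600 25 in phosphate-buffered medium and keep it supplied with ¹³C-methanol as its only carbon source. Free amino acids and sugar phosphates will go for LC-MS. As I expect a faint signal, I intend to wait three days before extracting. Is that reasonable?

Yes, three days suits this experiment. The case in which waiting backfires is non-growing *K. phaffii* fed only ¹³C-formate. There, free metabolites carry less label at 72 hours than at 24 despite refeeding, so one harvests after a day and judges anything later by serine, glycine and aspartate, since methionine stays labelled regardless.

Your substrate is methanol. Non-growing mutants kept supplied with ¹³C-methanol gain label in their free metabolites over three days, so the extra time helps a faint signal.

1. Wash away the glycerol and set up replicate suspensions at your planned density.
2. Run matching flasks on unlabelled methanol to establish the natural isotope background.
3. Replenish methanol in both sets throughout, allowing for evaporation as well as consumption.
4. Quench and extract all the flasks in the same way.
5. Correct the mass distributions for natural abundance, and use the controls to judge which metabolites have gained ¹³C.

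Go ahead with the extraction at 72 hours.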